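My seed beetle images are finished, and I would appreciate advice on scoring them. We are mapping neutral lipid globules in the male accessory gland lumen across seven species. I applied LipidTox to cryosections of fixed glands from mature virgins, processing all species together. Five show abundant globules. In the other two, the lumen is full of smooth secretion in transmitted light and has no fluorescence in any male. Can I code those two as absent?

Yes, go ahead. A dark lumen is ambiguous when dye has to cross an intact gland wall, since that wall may exclude it in some species. You stained cryosections, so the secretion was already in direct contact with the dye, and puncturing glands would add nothing. The contents stayed on the slide and show no globules, while your positive species confirm that globules survive processing and stain. Code five species present and two absent, then map the trait. Describe the negatives as having no detectable neutral lipid structures, since polar or finely dispersed lipid remains possible.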